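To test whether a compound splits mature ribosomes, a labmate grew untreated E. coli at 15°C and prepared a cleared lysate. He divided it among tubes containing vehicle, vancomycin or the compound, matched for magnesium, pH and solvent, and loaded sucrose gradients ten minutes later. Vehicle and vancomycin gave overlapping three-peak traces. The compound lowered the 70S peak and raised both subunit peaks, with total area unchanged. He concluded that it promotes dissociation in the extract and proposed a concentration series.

His reading is sound, and vancomycin is a reasonable negative control here. That drug deserves caution when living cells spend about a doubling in it at 15°C. They can then yield a particle near 40S that is easily mistaken for a large-subunit precursor. Drug-induced lysis may be responsible, although support for this is slight.

In this experiment, the drugs first met the ribosomes after the cells had been broken and cleared away. There was no growing wall for vancomycin to weaken, and every tube started with the same material. He is also making no claim about precursors, so pulse labeling and a maturation chase would add nothing to his answer.

He can analyze the traces in the ordinary way. He should subtract the baseline, integrate each peak, and calculate 70S/(30S + 50S + 70S) for each tube. A fall relative to vehicle, with the lost area recovered in the two subunits, supports dissociation. The concentration series should go ahead, with replicate lysates and the same buffer throughout.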